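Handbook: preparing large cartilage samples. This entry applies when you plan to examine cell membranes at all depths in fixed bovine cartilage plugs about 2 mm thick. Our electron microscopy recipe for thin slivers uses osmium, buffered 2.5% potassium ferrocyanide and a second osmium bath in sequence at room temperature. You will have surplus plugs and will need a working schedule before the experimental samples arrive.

1. **Look for a complete protocol validated for this tissue and size.** If one fits, follow all of it, because final contrast depends on the whole sequence. Otherwise, continue below.

2. **Estimate the first osmium time.** Multiply the old time by the square of the ratio of new to old penetration depth. Reaching twice as deep takes roughly four times as long.

3. **Set the ferrocyanide time independently.** This is the most important step. In brain tissue, the bath strips osmium progressively from the exterior, and extreme exposures can destroy the sample. Brief baths can also fail, leaving gradients in thick blocks. Losses in cartilage have not been characterised, so test before keeping or scaling the old time.

4. **Give surplus plugs 1.5, 6, 12, 18 or 24 hours of ferrocyanide.** Match the experimental plugs in size and keep all other conditions fixed, so that differences reflect this bath. Include the longer times, since 2 mm brain blocks can stain evenly after 17–22 hours at room temperature when more osmium follows.

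5. **Finish staining and embedding every plug.** A sample that has lost metal partway through may still end up with well-defined membranes.

6. **Compare the periphery and centre by electron microscopy.** A good field at one depth does not tell you about the other.

7. **Adjust according to where the fault lies.** For a weak centre, confirm osmium penetration and try extending ferrocyanide. For a pale or damaged periphery, check the second osmium bath and try reducing ferrocyanide time. These checks keep you from blaming the wrong bath.

8. **Accept only a duration that suits both regions.** If none does, change protocols. If you cannot complete the comparison, cut the plugs to a size with a validated protocol and follow it throughout.

9. **Record the accepted schedule with its plug size, concentrations and temperature.** Those are the conditions you tested, so use them for every experimental plug.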